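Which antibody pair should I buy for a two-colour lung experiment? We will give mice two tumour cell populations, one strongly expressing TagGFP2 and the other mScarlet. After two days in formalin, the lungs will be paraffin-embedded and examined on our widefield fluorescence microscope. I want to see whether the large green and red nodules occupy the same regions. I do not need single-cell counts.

Most people would start by optimising retrieval and a double immunostain. That could cost you needless overnight runs, because both proteins can remain fluorescent in paraffin mouse lung, and heat retrieval may destroy what is left.

This is known with strong poxviral expression in infected cells. Your tumour lines need their own check, particularly since some labs see good survival and others almost none.

Take a section known to contain each population, plus lung bearing unlabelled tumours. Dewax, then rehydrate for about 3 minutes per bath in 95% ethanol, 75% ethanol and water. Mount in a water-based antifade with DAPI. For each colour, keep the brightest nodule just below saturation and capture the unlabelled control at the same settings. Believe only signal that traces cells and clearly outshines equivalent control structures.

Immunostain adjacent sections, one for each reporter, and compare the maps. A colour that misses many stained cells needs antibodies or frozen sections.

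For now, buy just enough antibody for that comparison and for doubtful slides, and map each colour that passes by its own fluorescence.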